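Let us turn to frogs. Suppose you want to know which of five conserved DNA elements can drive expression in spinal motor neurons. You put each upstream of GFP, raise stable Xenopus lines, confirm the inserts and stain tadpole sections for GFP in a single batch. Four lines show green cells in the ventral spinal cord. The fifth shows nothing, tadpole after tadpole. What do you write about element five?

Notice that GFP is your only evidence that motor neurons exist in these sections. If line five has lost or respecified them, a working enhancer looks silent, and neither good inserts nor glowing sister lines exclude that.

So co-stain about ten tadpoles for Islet1/2 and GFP beside a stage-matched positive line. Look ventrally, because Islet also marks sensory neurons. Normal Islet without GFP means no detectable activity at this stage. If both are absent while sensory neurons still stain, write "inconclusive". If nothing stains, repeat the staining.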